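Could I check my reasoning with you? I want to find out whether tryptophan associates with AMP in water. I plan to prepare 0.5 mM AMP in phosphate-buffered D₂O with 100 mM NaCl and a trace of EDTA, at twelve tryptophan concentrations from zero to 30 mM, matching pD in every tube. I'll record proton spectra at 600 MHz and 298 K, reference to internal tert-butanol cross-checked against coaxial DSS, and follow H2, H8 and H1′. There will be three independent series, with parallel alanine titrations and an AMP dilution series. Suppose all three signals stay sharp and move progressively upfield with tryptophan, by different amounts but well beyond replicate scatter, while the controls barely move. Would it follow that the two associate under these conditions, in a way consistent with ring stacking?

Let's consider where an AMP molecule can spend its time in these tubes. It can be free, paired with another AMP, protonated differently, bound to a stray metal or sitting against tryptophan. With fast exchange, each sharp signal is an average over those states, so we need to ask which population grows during the titration.

Self-stacking would move the signals upfield, but it should be slight at 0.5 mM, and the dilution series tests it directly. Changing the protonation of the phosphate or adenine could also move them, but pD is matched in every tube. EDTA takes care of trace metals, while the salt and alanine series make a general electrostatic or amino acid effect unlikely. H8 can exchange with deuterium, but that is slow at 298 K and reduces intensity without moving the peak. Hydrolysis to adenosine would give separate signals instead of a smooth drift.

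Next we turn a peak position into a shift by subtracting the reference. If tert-butanol associated with indole, its own signal could move, but the coaxial DSS never touches tryptophan and provides a check. Moreover, a referencing error or bulk susceptibility change would displace all three protons equally, so neither explains unequal movements.

That leaves AMP spending time near tryptophan. Protons above an indole face are shielded according to their distance and orientation, which fits unequal upfield shifts at H2, H8 and the neighbouring H1′. Tryptophan may associate slightly with itself at 30 mM, and weak binding may not approach saturation. Both would complicate an affinity or stoichiometry estimate, but you are claiming neither, and AMP would still have to approach the rings to be shielded.

I would go ahead as planned. Given those results, I would be quite confident that the two associate under these conditions in a manner consistent with ring stacking. The risk of an artefact is low, and your wording rightly stops short of assigning a unique geometry.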